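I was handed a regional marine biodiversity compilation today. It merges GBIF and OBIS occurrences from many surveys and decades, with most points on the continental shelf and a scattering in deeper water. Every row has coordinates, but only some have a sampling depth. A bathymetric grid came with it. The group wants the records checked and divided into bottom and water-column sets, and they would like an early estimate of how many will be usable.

My first impulse is to delete anything deeper than its pixel and guess at losing a fifth. I should budget for half of the records with depths, largely on the shelf, with perhaps a twentieth of the survivors benthic. Bottom samples sit on the cutoff, and all species from a station fail together. Those explanations are plausible but untested, and a rejected record may be sound.

I will start by dividing the region at the 500 m contour and excluding records reported deeper than that on its shallow side. This should catch well below 1%, but it cannot see errors within zones. It gets its own line in my report, separate from the pixel check.

Next I will assign records without depths to zones by position, flag them, and keep them for coverage and richness.

For the others, I need d = sampling depth − seafloor depth, both positive downward, and a tolerance t based on reported depth accuracy. Records are planktonic when d < −t, benthic when |d| ≤ t, and below the seafloor when d > t. That last group stays in the file but out of the habitat split. Coastal points lacking a pixel get their own count.

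Other labs have had mixed results, so I will run a random sample before giving anyone a figure.

Then I will map the flags and tabulate them by source, station, decade and zone. Small values of d suggest resolution mismatch, while large or constant offsets suggest metadata trouble. I will report counts at several values of t, without promising that widening it rescues most records. That is untested, and many rows may lack coordinate uncertainty.

Finally, I will trace known bottom-dwelling taxa. My labels describe only position, and the filtering could make benthic gaps look worse than they are.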